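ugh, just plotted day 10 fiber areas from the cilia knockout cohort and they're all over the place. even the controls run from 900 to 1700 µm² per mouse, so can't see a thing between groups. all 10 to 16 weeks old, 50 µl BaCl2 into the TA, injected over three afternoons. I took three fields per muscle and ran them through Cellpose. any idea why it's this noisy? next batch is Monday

My best bet is uneven injury, made worse by sampling only three fields. BaCl2 often spares part of the TA, and a field of large, uninjured fibers will pull that mouse's mean right up. Check whether your 1700 µm² mice have lots of fibers without central nuclei.

If so, you can probably rescue this cohort. Tile a whole midbelly section, measure only centrally nucleated fibers, and compare median minimum Feret diameter per mouse, which is less sensitive to oblique cuts. Set a minimum injured fraction, say 70%, and apply it blind to genotype.

If the fields are fully injured, overlay the Cellpose masks on your highest and lowest samples. Missed small fibers or merged neighbors inflate the area, so adjust the diameter or retrain on a few corrected images. Then plot by sex, if mixed, since males have larger fibers, and by injection afternoon, which would expose a solution or technique difference. If this is a satellite cell Ift88 knockout and your controls include Cre-positive flox/+ mice, plot those separately too, since losing one copy can impair regeneration and narrow the gap between groups.

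For Monday, use one batch of 1.2% BaCl2 and one injector, with genotypes and sexes balanced across sessions. Run the needle along the TA's long axis, deliver the 50 µl slowly as you withdraw, and pause before pulling out. Practicing with dye on a spare carcass will show your coverage. If it's patchy, split the volume between two tracks.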